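A tool that recognises things by their details can mistake alteration for absence. Geneticists see this when matching short DNA reads to a reference genome. If the noncoding stretches within a duplicated gene have changed too much, their reads find no match, and the copy seems to have lost pieces that it still contains.

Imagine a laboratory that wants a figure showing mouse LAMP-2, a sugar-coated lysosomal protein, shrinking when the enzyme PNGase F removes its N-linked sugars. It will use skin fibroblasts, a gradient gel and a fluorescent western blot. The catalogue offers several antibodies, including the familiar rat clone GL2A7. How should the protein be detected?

Here too, finding something requires a local match that alteration may destroy. The antibody does the matching, and the stripped protein, like the changed DNA, could be scored as lost.

Only testing reveals which antibodies are vulnerable. GL2A7 can be: after PNGase F it may give an empty lane instead of the smaller band. The mechanism is unsettled and reports conflict, so check it locally. Choose an antibody validated on deglycosylated LAMP-2, looking first at those against its sugar-free tail and confirming which isoform they bind. Run the digest beside a sample handled identically without enzyme. A suitable antibody should show the band moving from about 100–110 kDa to about 40–50.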